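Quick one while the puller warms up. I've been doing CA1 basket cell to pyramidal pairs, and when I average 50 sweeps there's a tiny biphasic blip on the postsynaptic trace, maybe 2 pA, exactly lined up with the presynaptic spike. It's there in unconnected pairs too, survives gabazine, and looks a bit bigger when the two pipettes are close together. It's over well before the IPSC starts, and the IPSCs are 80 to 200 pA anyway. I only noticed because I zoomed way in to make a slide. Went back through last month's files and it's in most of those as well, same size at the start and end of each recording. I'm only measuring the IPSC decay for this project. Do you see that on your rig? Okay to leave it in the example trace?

Yes, leave it in. That's capacitive crosstalk between the electrodes, and it's common in paired recordings. The presynaptic spike's fast voltage change drives a tiny current through the stray capacitance between the pipettes, giving a biphasic blip shaped roughly like the spike's derivative. Its presence in unconnected pairs, survival in gabazine and growth with pipette proximity all fit.

At 2 pA, and finished before the IPSC begins, it won't affect your decay fits. If it shows on the slide, just label it "capacitive artefact from the presynaptic spike" and carry on as you are.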